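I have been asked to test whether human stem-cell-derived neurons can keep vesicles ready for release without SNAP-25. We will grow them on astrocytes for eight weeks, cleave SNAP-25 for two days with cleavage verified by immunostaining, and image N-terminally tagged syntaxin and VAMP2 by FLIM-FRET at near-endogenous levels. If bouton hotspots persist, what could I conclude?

Everyone will ask about incomplete cleavage, but the staining addresses that.

What bothers me is inferring a late capability from an early contact. First contacts can form normally even when the next stage is blocked. Cytomegalovirus can bind chilled cells despite an inhibitor that lowers retention at body temperature, possibly because the cold assay detects only tethering. My FRET likewise shows contact, so I might announce a SNAP-25-independent ready pool in boutons that can't release anything.

In cultured cortical neurons, cleaving SNAP-25 nearly eliminates post-fusion cis complexes and shaft FRET, while syntaxin and VAMP2 remain about 16% bound in boutons, probably as binary complexes promoted by the active zone. I can only suspect this of our human cells, but hotspots alone would establish no more than proximity. I will measure bouton-minus-shaft binding in untreated sisters. If the same thing is happening, cleaved boutons should lie at or somewhat above that difference, with shafts near background. Any claim of readiness will have to rest on recording release from the cleaved cultures.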